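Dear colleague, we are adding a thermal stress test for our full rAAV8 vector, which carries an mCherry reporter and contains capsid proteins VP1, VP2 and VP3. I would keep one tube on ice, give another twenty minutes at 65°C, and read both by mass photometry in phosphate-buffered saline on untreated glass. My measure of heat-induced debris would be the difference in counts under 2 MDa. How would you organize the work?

Drop the subtraction. On untreated glass, unheated full rAAV8 gives broad counts there even without fragments detectable by ultracentrifugation. Heating capsids like yours suppresses that background, probably because they stop leaving the surface, but can also release genomes near 0.7–1 MDa.

Plot each tube with negative masses, which show departures, and leave any spread mirrored around zero unassigned. Test distinct positive peaks with nuclease beside an enzyme-free control. A genome-sized peak removed only by enzyme is DNA. Report debris only where sedimentation velocity ultracentrifugation confirms smaller species beyond that DNA.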